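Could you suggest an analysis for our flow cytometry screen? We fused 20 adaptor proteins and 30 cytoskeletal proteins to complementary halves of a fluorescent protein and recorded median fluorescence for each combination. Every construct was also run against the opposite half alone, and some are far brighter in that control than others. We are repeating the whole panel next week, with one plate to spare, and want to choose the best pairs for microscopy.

Spend the spare plate on about 80 combinations that should not bind, adding unrelated partners and their controls as needed. Make them cover dim through bright constructs, and include a few known binders separately.

The tempting score is pair fluorescence, S, divided by the product of the two half-only controls, B × P. However, chance complementation need not keep pace with that product. When it lags, the ratio punishes abundant proteins and rewards scarce ones.

1. Regress log10 S on log10(B × P) for the non-binders alone, obtaining intercept α and slope β.
2. Give each candidate the value log10 S − α − β·log10(B × P).
3. Image the highest scorers among those above the non-binders' 95th percentile.

This approach comes from split-intein luciferase screening, so verify it on your cytometer. Non-binders left out of the regression should form a flat band around zero. Look especially for bending at the dim end, where autofluorescence matters. If β comes out close to one, the simple ratio will serve about as well.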